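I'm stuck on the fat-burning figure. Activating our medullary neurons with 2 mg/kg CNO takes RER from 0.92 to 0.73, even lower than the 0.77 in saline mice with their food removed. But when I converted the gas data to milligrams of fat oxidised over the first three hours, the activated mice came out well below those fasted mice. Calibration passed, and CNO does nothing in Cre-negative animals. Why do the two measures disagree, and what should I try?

Most likely both measures are right, and 2 mg/kg CNO is driving your neurons hard enough to cause a hypothermic, torpor-like state in which the mice burn much less fuel overall. RER reflects the share of energy coming from fat, whereas milligrams also depend on metabolic rate. Fat oxidation in mg/min is about 1.67 × VO2 × (1 − RER), with VO2 in ml/min, so the lower RER is cancelled once VO2 falls about 15% below that of the fasted mice. Fasted mice also tend to forage, widening the gap.

Timing is the next possibility. If 0.73 is a trough reached late, the activated mice may have spent much of the three hours at a higher RER. Calculate oxidation for each interval and sum over identical windows. While you're there, check that both groups use the same units and weight normalisation.

You can separate these today by plotting each mouse's raw VO2, RER and activity against time. A sharp VO2 drop that precedes the RER fall points to metabolic suppression, while similar VO2 with a slowly falling RER points to timing. If the VO2 gap disappears when you compare resting periods, it is mainly activity.

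Next, I'd compare saline with 0.03, 0.1, 0.3 and 1 mg/kg CNO, because gentler activation may shift fuel use without the slowdown. Run it as a crossover with food removed in all conditions, since simply not eating lowers RER, and record core temperature, ideally by telemetry. The threshold will probably depend on your circuit and receptor expression, so look for the lowest dose that lowers RER while sparing expenditure and temperature.

If the mice cool, repeat at about 30 °C, where there is little cold-induced thermogenesis to switch off. A gap that closes there implicates lost thermogenesis, whereas one that persists suggests inactivity or broader suppression. Interpret RER cautiously during rapid cooling, because changes in breathing and CO2 stores can distort it.

For the figure, show RER, energy expenditure, temperature and fat oxidation together. Base any claim about fuel choice on a dose without the slowdown, and if none exists, report the effects together. Your data so far support greater relative reliance on fat, possibly through general suppression, but not increased fat burning.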